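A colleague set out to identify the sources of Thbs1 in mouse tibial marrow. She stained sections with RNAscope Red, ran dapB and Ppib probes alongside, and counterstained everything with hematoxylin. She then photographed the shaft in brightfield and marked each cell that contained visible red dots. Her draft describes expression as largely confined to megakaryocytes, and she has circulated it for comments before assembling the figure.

The megakaryocyte signal is credible, but the word "confined" needs more support. Most marrow cells have a thin rim of cytoplasm around a dark nucleus, and when they are packed together, red dots are easily lost from view. Brightfield could give this picture even if many of them expressed Thbs1.

The essential revision is to examine the existing slides in fluorescence. The red precipitate emits through a TRITC/Cy3 filter, and a widefield microscope with a mercury lamp will do. She should proceed as follows.

1. Capture every field in brightfield and then in the red fluorescence channel, without moving the stage.

2. Expose for faint dots, adding a shorter exposure if megakaryocytes saturate, and photograph dapB identically. Treat diffuse signal, or signal that also shows in green, as possible autofluorescence from erythrocytes or bone.

3. Superimpose the pairs. Trace and classify cells from brightfield, count their dots from fluorescence, and leave dots on common borders unassigned.

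4. Derive limits for intensity, size and dots per cell from dapB, such that under 1% of its cells qualify. Reserve "not detected" for cells below those limits in fluorescence, with Ppib confirming that RNA survived.

5. Score the same cells in both modes. Within each class, divide the number positive only in fluorescence by all those positive in fluorescence to obtain the missed fraction. Shift the limits modestly and see whether the conclusion holds.

6. Build the figure from paired panels with controls, and give signal strength apart from percent positive. Megakaryocytes may be the brightest source among many, and enzymatic amplification makes brightness only an approximate measure of abundance.

Step 5 matters because the evidence for masking is qualitative and covers a single transcript. The overlay and thresholds are reasonable precautions that have not been validated for this purpose. She will also need markers to name most of the smaller lineages.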